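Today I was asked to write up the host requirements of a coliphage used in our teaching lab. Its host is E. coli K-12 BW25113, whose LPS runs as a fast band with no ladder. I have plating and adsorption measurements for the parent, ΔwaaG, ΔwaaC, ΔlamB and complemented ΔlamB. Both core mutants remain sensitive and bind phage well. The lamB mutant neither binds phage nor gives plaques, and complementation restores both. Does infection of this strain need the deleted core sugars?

Data like these come from removing one surface component at a time and asking whether the phage can still attach and multiply. The comparison is fair as long as the deletion does not also open a new way into the cell. In a smooth host that can fail, because shortening the core takes away O-antigen and may reveal a protein that was previously shielded. There I would want a side-branch mutant that kept its O-antigen.

Our parent is K-12, though, and its gel has no ladder. It is already rough, so the truncations had no O-antigen to remove. I can compare them directly with the parent, and I have no reason to build a branch mutant or a separate rough control.

I will divide each mutant's titre by the parent's and put the adsorbed fractions alongside. Continued binding and plaquing mean that the deleted sugars are dispensable in this strain. Loss of both in ΔlamB, with rescue by complementation, supports LamB as the receptor. I will write it up that way and state that the conclusion applies to BW25113.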